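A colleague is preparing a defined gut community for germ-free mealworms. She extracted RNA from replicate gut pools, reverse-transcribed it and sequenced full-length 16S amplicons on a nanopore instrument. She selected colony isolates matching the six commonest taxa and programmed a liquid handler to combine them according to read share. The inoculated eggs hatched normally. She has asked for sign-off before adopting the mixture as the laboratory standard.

Repeat the survey on total gut DNA and use that to set the proportions. Long reads improve identification, but the template still determines what is counted. Ribosome-rich cells contribute extra cDNA on any sequencer, so this recipe may overload one member, shortchange the others or have the wrong leader. Even suitable strains can become harmful at such ratios, and normal hatching does not rule that out.

She should extract by bead beating, match the dominant taxa to isolates, and divide each one's mean abundance by their combined abundance. If that lifts the leader well above its surveyed range, more members are needed. The robot can dispense those fractions from suspensions at equal viable density in nutrient-free buffer, with the dose based on substrate plate counts.

The preference for DNA rests on little evidence, and labs disagree, so approval should await her own check. She should compare survival and weight across replicate dishes with both germ-free and naturally colonized mealworms, then culture survivors' guts. Poor performance calls first for less of the dominant strain.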